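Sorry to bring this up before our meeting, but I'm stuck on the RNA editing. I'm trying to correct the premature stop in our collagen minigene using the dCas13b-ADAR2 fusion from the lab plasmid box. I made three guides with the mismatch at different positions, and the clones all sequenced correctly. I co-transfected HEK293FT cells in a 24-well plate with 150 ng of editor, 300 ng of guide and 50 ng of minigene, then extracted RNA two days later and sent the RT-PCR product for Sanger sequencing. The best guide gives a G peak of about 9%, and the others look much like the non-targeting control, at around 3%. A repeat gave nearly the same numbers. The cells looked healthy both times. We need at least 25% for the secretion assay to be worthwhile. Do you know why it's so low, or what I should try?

First check which editor you took from the box. REPAIRv2 (E488Q/T375G) is more specific but often much less active than REPAIRv1 (E488Q), so sequence the deaminase and switch if necessary. Your DNA amounts are standard, and 3% is about Sanger background, so one guide is probably working weakly.

Guide design is the next suspect, as three positions is a small screen. Confirm that each puts a C opposite the target A, then try six to eight guides with 30 and 50 nucleotide spacers, moving the mismatch in steps of two around your best position. The codon matters too. UAG is ideal, UGA is harder because ADAR dislikes a preceding G, and UAA needs two edits.

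Check the guide promoter as well. U6 guides stay mostly nuclear, while these editors are usually cytoplasmic. If that's your pairing, compare your best site in a U1 cassette, which gives exported guides and may raise editing. Use the U1 promoter, a starting A, a 30 nucleotide spacer and direct repeat replacing the snRNA body, then U1's downstream region and 3' box.

You could also be underestimating editing, because leftover minigene DNA amplifies as unedited sequence. Treat your existing RNA with DNase and run a no-RT control, which is the quickest check of all.

Next time, include a validated guide and target, such as the Cluc W85X reporter, try 10 ng of minigene, and harvest at 72 hours too. Poor control editing points to the editor or delivery, while good editing points to your guides or site.

If you stay below 25%, sort for transfected cells with high editor expression, or try a long circular ADAR-recruiting guide with extra ADAR2.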